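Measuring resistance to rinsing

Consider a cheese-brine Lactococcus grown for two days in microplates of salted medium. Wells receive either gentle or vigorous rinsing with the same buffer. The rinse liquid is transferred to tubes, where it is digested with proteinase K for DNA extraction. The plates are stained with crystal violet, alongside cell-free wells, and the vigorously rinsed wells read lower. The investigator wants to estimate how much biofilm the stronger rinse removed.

Crystal violet compares biomass fairly when the samples bind similar amounts of dye per unit of material. That condition can fail when an attached film is digested. Protease or periodate may then intensify staining, possibly by slackening the layer without releasing it. DNase may be the reagent that lowers staining, even in salty spent medium, since DNA can support a two-day-old lactic acid bacterial film.

Here the protease was added only to liquid already taken off the plate. The stained films met the same buffer and no digesting reagent, so the ordinary reading applies.

Subtract the appropriate cell-free blank from each absorbance, making sure that readings lie within the instrument's linear range. Then calculate

fraction retained = net absorbance after vigorous rinsing/net absorbance after gentle rinsing.

One minus this fraction estimates the additional loss caused by the stronger rinse. Calculate it for each independent culture and report the mean with its uncertainty. The paler wells can be described as holding less biofilm, and no investigation of enzyme effects on staining is needed.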